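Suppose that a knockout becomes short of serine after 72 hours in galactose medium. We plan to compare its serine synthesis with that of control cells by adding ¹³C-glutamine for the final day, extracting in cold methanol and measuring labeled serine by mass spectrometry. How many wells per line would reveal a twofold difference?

Before counting wells, notice that the tracer was chosen for being in the medium already. A nutrient can sustain cells while contributing little to a given precursor, and every product of that precursor then carries a signal close to background. Here glutamine puts little label into 3-phosphoglycerate, even over days. Half of a tiny serine signal is hard to distinguish from the whole, so a real block could be missed despite generous replication.

Improve the signal first. The tracer need not be the growth sugar, because a block built up on galactose can outlast a few minutes of glucose. At 72 hours, spike concentrated [U-¹³C₆]glucose into the existing medium, at the lowest dose that labels 3-phosphoglycerate well in a pilot. Quench separate wells at 10 and 30 minutes. Start with three per time, or six per line, and add more if the pilot's scatter requires it.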